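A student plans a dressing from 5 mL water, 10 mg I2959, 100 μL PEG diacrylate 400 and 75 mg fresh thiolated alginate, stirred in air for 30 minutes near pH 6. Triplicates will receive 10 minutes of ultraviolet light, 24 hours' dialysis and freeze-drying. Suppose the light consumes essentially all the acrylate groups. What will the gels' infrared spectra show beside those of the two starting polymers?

Let's follow a thiol on the alginate. For 30 minutes we stir it in air, where it could form a disulfide. That route mainly needs thiolate, and at pH 6 only a small fraction is ionised. With fresh polymer and no added oxidant, we expect most thiols to reach the lamp intact.

Now the light comes on, and initiator radicals use up dissolved oxygen and generate thiyl radicals. Could two of those pair up? We have roughly 0.5 mmol of acrylate against perhaps 0.01 to 0.04 mmol of thiol, so a thiyl radical is far likelier to meet an acrylate. Disulfides would need to beat that large excess to dominate the network. The same arithmetic tells us that most acrylates react with each other, giving polyacrylate junctions with alginate attached through thioethers. During dialysis, initiator residues leave and a few leftover thiols may oxidise, which barely affects the spectrum.

So we expect the gels to show both polymers' backbones, without the acrylate double bond. Alginate supplies broad O–H near 3300 cm⁻¹, carboxylate near 1600 and 1410, and sugar C–O near 1030. PEG diacrylate supplies C–H near 2870, ether near 1100 and ester carbonyl, shifted from about 1720 to 1730 as conjugation is lost. The vinyl bands near 1635, 1410, 985 and 810 disappear, with 810 the most useful despite a weak alginate band nearby, since carboxylate masks the first two. Any faint S–H near 2550 should vanish too. This shows acrylate conversion and retention of both polymers, without measuring the share of thiol-ene links.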